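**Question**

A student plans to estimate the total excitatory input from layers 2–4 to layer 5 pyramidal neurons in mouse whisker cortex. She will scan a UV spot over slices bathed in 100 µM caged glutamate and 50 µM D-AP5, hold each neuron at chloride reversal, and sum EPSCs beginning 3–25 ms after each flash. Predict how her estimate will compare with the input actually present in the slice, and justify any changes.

**Model answer**

Direct activation of the recorded neuron might seem likely to inflate the total, but those responses begin before 3 ms and fall outside her window.

The real difficulty is that her stimulus is shared by two opposing populations. If the restraining population wins the race to respond, some of the other never produces a signal, and no adjustment at the detector can retrieve it.

In cortex, the early responders are parvalbumin (PV) interneurons, which probably prevent neighboring excitatory cells from spiking. Her estimate will be low, perhaps by about a third on limited evidence, with layer 4 more affected than layers 2/3. She would describe these pathways as weaker than they are.

She should reveal the missing input by transiently silencing PV cells, since blocking GABA-A receptors makes slices epileptiform. This requires expressing Cre-dependent halorhodopsin throughout the mapped region of PV-Cre mice. She should apply 593 nm light from 7 ms before until 60 ms after each flash, at an intensity that stops labeled PV cells from firing. Mapping each neuron with and without that light gives an improved estimate and measures the shortfall separately for every layer.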